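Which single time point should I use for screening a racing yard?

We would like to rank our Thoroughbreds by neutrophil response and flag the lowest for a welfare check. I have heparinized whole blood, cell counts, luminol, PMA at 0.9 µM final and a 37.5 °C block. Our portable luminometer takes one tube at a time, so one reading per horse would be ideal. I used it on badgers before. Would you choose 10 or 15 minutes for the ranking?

I would use neither. Those times sit near the badger peak, but with your conditions you should expect horses to reach theirs at roughly 50–60 minutes. An early reading lands on the upslope, so your bottom-ranked horses could simply be late starters with perfectly strong responses.

Follow each tube for a minimum of 90 minutes, reading it every 5 minutes and returning it to the dark, warm block in between. You can manage this on one instrument by staggering small batches. Bleed each batch no more than 30 minutes before starting it, and give each horse a tube with buffer instead of PMA.

Plot the first few horses immediately, and keep going if their highest values are near the end. Please don't just substitute one reading at 55 minutes, because that estimate has little evidence behind it and your horses may differ.

For the ranking, divide by neutrophil count and use each completed curve's peak, bearing age in mind. Treat low values cautiously, as their connection with stress in horses is still preliminary.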